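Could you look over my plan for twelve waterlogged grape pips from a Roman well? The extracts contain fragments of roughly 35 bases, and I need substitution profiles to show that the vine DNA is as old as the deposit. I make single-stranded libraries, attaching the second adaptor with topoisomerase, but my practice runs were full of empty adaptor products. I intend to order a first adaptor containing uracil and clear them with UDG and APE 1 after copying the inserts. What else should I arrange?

Change the adaptor order. Ask for a dSpacer, which is a stable abasic analogue, where you would have put the uracil, and drop the digestion.

Your evidence of age consists of uracils in the vine DNA, and UDG removes those too. Copying first sounds safe, but topoisomerase links the second adaptor only to the original strand. The copy gains that end during fill-in, by which time the enzymes have reached its template. You could lose essentially all of the 3′ C-to-T rise. The 5′ rise can remain, for reasons nobody has established, and yield, insert length and mapping rate would give you no warning.

Here is how I would proceed.

1. Order a short first adaptor with a 5′ phosphate and the dSpacer near that end. Pay for HPLC purification, since unphosphorylated contaminants probably feed dimer formation.
2. Before committing the pips, take serial dilutions of an expendable extract through the steps below. At very low input, dSpacer controls dimers less well than digestion, so find that range and stay above it where you can.
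3. Ligate the adaptor, copy with Taq or another polymerase that reads through uracil, add the second adaptor and purify.
4. Assemble the PCR without UDG or APE 1. The spacer reportedly works without APE 1, though the reason is unknown, so carry a water blank to confirm it.
5. Give the mix five minutes at 72°C to fill the nick before denaturing. The amplifying polymerase must also tolerate uracil.
6. Sequence lightly and plot substitutions from each end separately. Look for C-to-T climbing toward both. Do not expect 3′ G-to-A, which belongs to double-stranded libraries.

Evidence for the signal loss is limited to a little ancient material and one protocol. If you have extract to spare, digested and undigested aliquots will show how it behaves in yours.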